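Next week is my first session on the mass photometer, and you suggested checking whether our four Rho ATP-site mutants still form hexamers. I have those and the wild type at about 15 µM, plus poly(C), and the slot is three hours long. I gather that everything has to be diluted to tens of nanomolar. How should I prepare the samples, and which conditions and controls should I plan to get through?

Keep the proteins concentrated until the last moment, because even wild-type Rho can dissociate at tens of nanomolar. Spin the stocks for ten minutes and make 1 µM working solutions, counted as monomer, in filtered 20 mM HEPES pH 7.5, 100 mM KCl and 5 mM MgCl₂, without detergent or added glycerol. Incubate these with any ligands for ten minutes at room temperature. Focus on 18 µL of buffer, mix in 2 µL of sample and record immediately for 60 seconds. That gives 100 nM monomer, or about 17 nM hexamer. Halve it if the landings are crowded.

Allow five minutes per measurement and aim for about 30. Spend the first half hour on a mass calibrant and blanks of buffer, nucleotide and poly(C). Then measure wild type alone, with poly(C), and with poly(C) plus 0.5 mM ADP, which avoids turnover. Keep nucleotide in the drop too. Run all four mutants in those three conditions, repeat the most informative one from fresh dilutions, and finish with wild type to check for drift.

For E. coli Rho, expect a hexamer near 280 kDa. The 47 kDa monomer is near the detection limit and will be undercounted, so compare each mutant with wild type at the same concentration and time after dilution. Poly(C) varies in length and can carry several hexamers, so start at about a tenth of the protein by weight. If you can, order a C-rich RNA of 60 to 80 nucleotides now, as it will give much cleaner peaks.

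A mutant that matches wild type assembles normally, while one that differs only with ADP probably has a nucleotide-binding defect. One that gives few hexamers throughout may still assemble at higher concentration. To test that, or if wild type also falls apart, crosslink at 1 µM with 0.05% glutaraldehyde for five minutes, quench with Tris, and then dilute.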